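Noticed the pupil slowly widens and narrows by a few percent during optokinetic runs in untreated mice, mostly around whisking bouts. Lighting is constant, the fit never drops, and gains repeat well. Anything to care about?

No, that's normal. In awake mice the pupil follows arousal, widening around whisking or running and narrowing as the animal settles, even under constant light. A few percent is small, and with a stable fit and repeatable gains you have no reason to change anything.

Changes in pupil size can shift the estimated centre slightly, but at this scale the error should be minor, and slow fluctuations unrelated to the stimulus largely average out of a gain estimate. I wouldn't add a miotic or discard cycles just because the mouse whisked. Keep removing quick phases and obvious movement artefacts as usual.

It's worth saving pupil diameter alongside eye position, since it gives you a free record of arousal. That becomes useful if you later compare drugs or genotypes, or record in darkness, where the pupil can grow large enough to meet the lids. For these runs, carry on as you are.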